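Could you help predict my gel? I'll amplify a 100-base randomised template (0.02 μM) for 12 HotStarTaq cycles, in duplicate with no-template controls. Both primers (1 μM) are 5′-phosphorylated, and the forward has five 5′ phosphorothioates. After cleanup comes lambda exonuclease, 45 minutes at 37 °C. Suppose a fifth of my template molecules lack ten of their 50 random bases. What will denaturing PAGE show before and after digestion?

A denaturing gel separates individual strands mainly by length, and a stain reports their mass. Your shortened templates retain both primer sites, so they should amplify about as well as the full-length ones and stay near a fifth of the molecules.

The primer modifications are unlikely to spoil that. Both sit at the 5′ end, away from where the polymerase extends, and five phosphorothioates lower the melting temperature only slightly. You have just a fiftyfold primer excess, exhausted in about six ideal doublings, so twelve cycles leave ample room for imperfect efficiency.

That excess also means the later cycles will probably run short of primer. Unrelated strands can then anneal through their constant ends, leaving mismatched bubbles. These would give slow bands or smears on a native gel, but separate under thorough denaturation. They may slow lambda exonuclease, which prefers paired DNA, leaving some reverse strand or faint partial products. Stopping at around six to eight cycles would reduce this, but it should not change the positions of the main bands.

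Before digestion, expect a strong band at 100 nucleotides and a weaker one at 90, roughly four to one, with neither in the no-template controls. Afterwards, expect the same two bands in about the same ratio. The phosphorothioates protect the forward strand despite its phosphate, while the reverse strand is degraded, so each band should fall towards half its intensity for equal fractions loaded. The 90-base band will persist because it is a true template variant. Failed digestion would also leave both bands in place, so confirm single-strand conversion on a native gel alongside undigested product.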